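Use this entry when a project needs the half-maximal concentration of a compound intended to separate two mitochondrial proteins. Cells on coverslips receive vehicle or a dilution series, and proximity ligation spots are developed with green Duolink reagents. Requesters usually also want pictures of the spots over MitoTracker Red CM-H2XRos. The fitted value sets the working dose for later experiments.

1. Seed two parallel sets at every concentration, because MitoTracker loading can suppress spot counts.
2. Fit the curve only to spots per cell from the dye-free set. Compounds may change membrane potential and therefore dye uptake, so staining everything could shift the fitted value.
3. Stain the other set before fixation to show location in single planes and measure mitochondrial content, since fewer mitochondria could mimic separation. Measure content by immunofluorescence if potential changes.
4. Apply no correction factor, because the loss is poorly characterized. Check it by imaging both sets identically.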